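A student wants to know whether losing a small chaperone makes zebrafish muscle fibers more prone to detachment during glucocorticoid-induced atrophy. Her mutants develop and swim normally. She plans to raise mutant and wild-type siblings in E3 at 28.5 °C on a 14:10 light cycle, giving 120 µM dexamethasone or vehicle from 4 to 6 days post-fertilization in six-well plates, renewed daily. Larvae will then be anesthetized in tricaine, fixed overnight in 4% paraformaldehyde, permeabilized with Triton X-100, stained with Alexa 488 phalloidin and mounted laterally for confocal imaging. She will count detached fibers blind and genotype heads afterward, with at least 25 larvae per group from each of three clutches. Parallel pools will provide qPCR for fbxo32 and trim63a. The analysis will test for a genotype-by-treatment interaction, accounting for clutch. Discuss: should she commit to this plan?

I start by asking what has to happen for a fiber to detach. Its attachment at the myoseptum must be weak, and contraction must pull hard enough to break it. The plan may produce the weakness, but I am less sure that it supplies the pull.

Before pursuing that, I should check the treatment and readout. Dexamethasone might fail to induce an atrophy program, but the dose is substantial, it is renewed daily, and fbxo32 and trim63a will report the response. Phalloidin can penetrate older larvae unevenly, although adequate Triton treatment usually works, and poor staining looks different from a retracted fiber. Genotyping afterward is fine because the trunk remains available for imaging. Comparing siblings within clutches also limits background differences, and the interaction is the right test for her question.

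That leaves mechanical load. Larvae in undisturbed wells swim in brief, mostly gentle bouts that make little use of the fast fibers forming most of the trunk. They are then anesthetized before fixation, so no step deliberately demands forceful contraction. These mutants develop and swim normally, which suggests that any weakness is latent, and a chaperone may matter most when strain unfolds structural proteins. Dexamethasone provides a catabolic stress, but shrinking a fiber need not tear it loose. She could therefore see clear gene induction, excellent staining and almost no detachment in any group. She would conclude that the chaperone is dispensable without having tested the attachments.

I would have her commit after one change: add a standardized mechanical challenge just before anesthesia and fixation, such as swimming in viscous methylcellulose, for all four groups, while keeping unchallenged siblings for comparison. Its intensity should be set so that vehicle-treated wild types remain mostly intact. I cannot be sure that spontaneous swimming would reveal nothing, but I think the risk of an uninformative negative is substantial, and I am fairly confident that loading the muscle makes this a meaningful test of susceptibility.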